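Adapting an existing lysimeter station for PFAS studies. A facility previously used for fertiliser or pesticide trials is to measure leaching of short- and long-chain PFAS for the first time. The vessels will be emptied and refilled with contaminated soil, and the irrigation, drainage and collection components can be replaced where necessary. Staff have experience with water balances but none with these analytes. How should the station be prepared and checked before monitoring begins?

Refit the flow path, then show that it neither adds nor retains PFAS under operating conditions.

1. Agree analytes, reporting limits and sample volumes with an experienced laboratory.
2. Replace fluoropolymers and old tubing with HDPE, polypropylene or stainless steel. Clean with detergent, methanol where compatible, and PFAS-free water.
3. Replace sand beds and wicks with supported stainless mesh or saturated steel plates. Air-water interfaces in drained sand can delay PFOS by very roughly 65 mm of drainage per centimetre. If a bed is essential, use minimal coarse gravel, keep its delay below about a tenth of expected drainage, and extract it wet afterwards.
4. Test irrigation water, drainage materials and each assembled vessel for background.
5. Run bromide and mixed PFAS through the drainage assembly at working flow and suction, aiming for little lag and 80 to 120% recovery. Saturated flushes can hide retention.
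6. Rinse, refill with moist soil at field density, archive starting soil and check flow with bromide.
7. Rehearse sampling with field blanks and whole-bottle extraction, since long chains stick to walls, and arrange leachate disposal.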